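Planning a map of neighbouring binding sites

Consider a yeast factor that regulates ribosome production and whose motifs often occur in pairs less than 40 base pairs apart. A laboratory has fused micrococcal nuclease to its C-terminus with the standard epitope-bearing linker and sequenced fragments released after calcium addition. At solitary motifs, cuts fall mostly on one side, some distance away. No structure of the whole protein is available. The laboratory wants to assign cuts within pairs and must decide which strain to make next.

Cleavage positions report where the nuclease can reach from the tagged terminus, which may lie far from the bound motif. The linker is only part of that path. Shortening it may change little if the protein has a flexible tail, or eliminate cutting if a folded domain holds the terminus away.

The next strain should therefore carry the established linker of about 33 residues, triple FLAG included, at the opposite end, with mature MNase (residues 83–231). Switching ends can turn a one-sided pattern into a symmetric one. Inspect the predicted domains and disorder between the DNA-binding region and each terminus, then verify calcium-dependent cutting on a gel, since healthy cells can carry a fusion that never cleaves.

Collect digests at 10–60 seconds. At each base, calculate end count × genome size ÷ mapped fragments, and subtract the corresponding free MNase value. Average over oriented solitary motifs, and interpret pairs using this profile and single-motif mutations.

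The long linker is a tested default from limited evidence. Shorter ones sometimes work, but should be evaluated alongside it.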